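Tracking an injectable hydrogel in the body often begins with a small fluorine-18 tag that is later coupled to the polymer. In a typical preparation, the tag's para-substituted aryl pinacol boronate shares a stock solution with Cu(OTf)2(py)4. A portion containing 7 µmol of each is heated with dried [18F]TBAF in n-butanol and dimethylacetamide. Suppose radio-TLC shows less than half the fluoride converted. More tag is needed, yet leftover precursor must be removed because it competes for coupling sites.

Extra boronate would make that purification harder, so first abandon the shared stock. Let the copper complex and the redissolved fluoride stir by themselves at room temperature for 5 minutes, and introduce the boronate last, just before heating. Conversion from a small charge can rise about twofold. A shared stock leaves no interval for a copper–fluoride complex to form beforehand, which is the suspected reason it performs poorly. Because supporting data are sparse, verify the gain on your own tag with repeated runs of each sequence before considering a larger charge.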